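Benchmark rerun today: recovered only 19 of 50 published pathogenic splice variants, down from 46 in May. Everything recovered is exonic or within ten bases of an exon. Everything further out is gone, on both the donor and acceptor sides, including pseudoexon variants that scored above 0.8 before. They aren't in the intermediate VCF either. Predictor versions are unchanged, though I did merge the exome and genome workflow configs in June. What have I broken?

You've almost certainly applied the exome target intervals to the genome workflow in the June merge, apparently with ten bases of padding. A sharp cutoff on both sides of exons points to a region filter, and absence from the intermediate VCF suggests the variants are lost before scoring.

Compare the fully resolved May and current configs, or better, the commands in the run logs, since an inherited default may not appear in the genome section. Look for a capture or exon BED passed through -L with --interval-padding 10 in GATK, -R or -T in bcftools, --regions in DeepVariant, or a bedtools intersect. The padding may be built into the BED, and an exome mode flag may be loading it indirectly.

To confirm, intersect your 50 variants with that BED, including any padding. You should get essentially the 19 you recovered. Then follow one missed pseudoexon variant through the files. If it's in the BAM but not the raw calls, calling is restricted. If it's in the raw or input VCF and disappears later, that step is responsible. Should there be no BED anywhere, look for an early filter on consequence or distance from the exon.

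Set the intervals explicitly for each assay, with no shared default, and rerun from the affected step in a fresh work directory so cached files aren't reused. You should be back to the same 46. If not, run the May config on today's inputs, and if that restores them, reapply the June changes in halves until it breaks.

Any real genomes processed since the merge will need rerunning too, particularly those reported as negative, because their deep intronic variants were probably never assessed. It's also worth making a few of these pseudoexon variants an automatic test on every config change.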